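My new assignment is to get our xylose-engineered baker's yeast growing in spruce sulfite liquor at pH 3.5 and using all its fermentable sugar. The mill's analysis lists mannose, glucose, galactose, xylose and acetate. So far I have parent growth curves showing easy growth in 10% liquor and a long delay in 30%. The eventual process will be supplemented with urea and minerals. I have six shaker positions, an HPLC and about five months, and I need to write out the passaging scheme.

Most of my lines must get 10 g/L yeast extract, even though the mill will never use it. Matching the process in every flask is tempting, but xylose is consumed only after the hexoses and acetate. Underfed cultures may quit before then, and I would spend five months selecting quick, tolerant starters that leave it untouched. Well-fed lines can grow several times denser and reach the xylose, and some of their descendants may go on using it with cheap supplements.

I'll make it four rich lines, which is simply a reasonable guess. The other two get 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄ and 0.5 g/L MgSO₄·7H₂O, with vitamins and trace elements.

All six begin in 10% liquor, with 50 mM potassium hydrogen phthalate to resist the pH rise from acetate consumption. Added xylose will be 20 g/L while I'm under 30% liquor, and 10 g/L from 30% through 50%.

My ceiling for each restart is OD600 0.1, because a crowd of cells can survive without adapting. I'll transfer as growth tails off and check on the HPLC that xylose is exhausted. Repeated low plateaus with xylose left mean splitting that line into extract. When neither lag nor final density improves further, the liquor goes up, eventually to around 90%.

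I must reserve the last weeks for testing isolates from every line in strong liquor with urea and minerals. Some rich-line isolates may do badly there, and clean xylose medium would hide failures. Residual xylose and biomass decide the ranking before lag does.

The basis for this scheme is slim, and I shouldn't claim nitrogen as the explanation when aeration and inoculum size could contribute. I'll keep both equal across flasks and see whether the mineral lines finish their xylose anyway. Dropping vitamins would need its own test, and adding a product pathway would mean checking tolerance again.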